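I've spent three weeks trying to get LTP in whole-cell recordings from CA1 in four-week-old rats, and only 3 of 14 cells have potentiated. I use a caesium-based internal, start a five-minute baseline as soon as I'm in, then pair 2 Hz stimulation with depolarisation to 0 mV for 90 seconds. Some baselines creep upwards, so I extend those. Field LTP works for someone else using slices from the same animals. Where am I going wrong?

The likeliest problem is washout. Whole-cell dialysis can remove the capacity for LTP within about ten minutes, so extending baselines works against you. Check whether your three successes were among those paired earliest after break-in.

Position the stimulating electrode beforehand, and start test pulses while cell-attached so that any stimulation-related run-up settles. After break-in, take a three-minute baseline and pair by five minutes. Keep that deadline fixed, and exclude drifting cells by a preset rule. An unpaired second pathway helps separate drift from LTP. Watch series resistance too, since improving access makes EPSCs creep upwards.

Next, check the internal. Use fresh aliquots kept on ice, with about 4 mM MgATP, 0.3 mM GTP, 10 mM phosphocreatine and only 0.1 to 0.5 mM EGTA. A recipe with 5 to 10 mM EGTA can block induction.

Poor depolarisation is the third possibility. Keep series resistance below about 20 MΩ and stimulate proximal stratum radiatum for EPSCs of 50 to 150 pA. Use 50 to 100 µM picrotoxin, with CA3 cut away, so that inhibition doesn't contaminate them. Your pairing protocol is reasonable, and the field LTP suggests healthy slices.

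If six to eight promptly paired cells still mostly fail, switch to perforated patch with amphotericin B, which allows long baselines without washout.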